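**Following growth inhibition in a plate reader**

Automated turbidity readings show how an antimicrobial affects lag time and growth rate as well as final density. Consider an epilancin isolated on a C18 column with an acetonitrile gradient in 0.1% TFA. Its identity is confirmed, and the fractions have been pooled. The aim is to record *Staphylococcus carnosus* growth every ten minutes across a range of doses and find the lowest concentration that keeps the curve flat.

The most important work precedes the loading of the plate. A strongly cationic peptide dried from these solvents is a trifluoroacetate salt, and in that form an epilancin can seem far less active than it is. A control well containing trifluoroacetate alone gives false reassurance, because it tests the effect on the bacteria and misses the effect on the peptide. Further drying from water leaves the counterion in place. Hydrochloric acid converts it to volatile TFA and supplies chloride instead.

1. Add enough water to the pool for it to freeze solidly, and lyophilize it. Set a small portion aside for comparison.
2. Dissolve the remainder in 2 mM HCl. One equivalent, in mL, is µmol of peptide × number of basic groups ÷ 2. Thus 0.5 µmol with eight basic groups takes 4 mL for two equivalents. Avoid much higher acid concentrations, which can attack dehydroamino acids.
3. Freeze the solution in liquid nitrogen and lyophilize it overnight until dry.
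4. Perform steps 2 and 3 **at least three times in total**. The preparation occupies four to five days.
5. Only now dissolve the peptide in sterile water. Determine its concentration afresh, as both the salt mass and the amount of peptide have changed.
6. Verify the intact mass by mass spectrometry. Demonstrating trifluoroacetate removal requires fluorine NMR or ion chromatography.
7. Prepare twofold dilutions, inoculate and begin recording. Final concentrations of 20 to 0.01 µM suit sensitive strains.

Treat every batch identically, so that differences between curves do not reflect residual counterion.

The benefit is reported for epilancin 15X, but its magnitude and cause remain unsettled. For another peptide, include the reserved portion in replicate wells at the same molar doses, and draw no conclusion from a single shift of one dilution. Exchange is a reasonable default for close relatives, may not help unrelated peptides, and is needless for material that has never met TFA.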